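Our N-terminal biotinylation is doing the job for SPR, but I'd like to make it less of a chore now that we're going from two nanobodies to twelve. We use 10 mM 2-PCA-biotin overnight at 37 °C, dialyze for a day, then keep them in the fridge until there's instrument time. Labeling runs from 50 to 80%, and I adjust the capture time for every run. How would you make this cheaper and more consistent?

I'd reclone all twelve with a C-terminal AviTag and coexpress BirA, adding 50 µM biotin at induction. That usually gives high, reproducible labeling with a permanent linkage and almost no reagent cost. The 2-PCA adduct reverses once excess reagent is removed, at a rate that depends on the protein, so your dialysis and variable fridge time probably contribute to the scatter.

If you express in the periplasm, biotinylate after purification instead. Incubate 40 µM nanobody with 1 µM BirA, 150 µM biotin, 2 mM ATP and 5 mM magnesium chloride in low-salt buffer at pH 8 for one to two hours at 30 °C. Remove BirA and free biotin by size exclusion. Try your existing two first, checking completion by adding streptavidin to boiled, cooled samples and looking for a gel shift.

If recloning isn't worthwhile, use one to two equivalents of NHS-PEG4-biotin in PBS for 30 minutes at room temperature. It's cheap and stable, but check affinity, particularly for nanobodies with lysines in their binding loops. For simply ranking twelve binders, an anti-VHH capture surface avoids labeling altogether.

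If you stay with 2-PCA, try two or three analogues on a little of each nanobody before buying in bulk, since yield, selectivity and stability may not carry over to the new ten. Compare the singly labeled fraction by intact mass after cleanup and after your usual storage time.

For your next run, replace dialysis with two spin desalting passes and immediately freeze single-use aliquots at −80 °C. Unlabeled nanobody washes off the chip, so partial labeling is fine. If your software can capture to a target response, let it handle the timing.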